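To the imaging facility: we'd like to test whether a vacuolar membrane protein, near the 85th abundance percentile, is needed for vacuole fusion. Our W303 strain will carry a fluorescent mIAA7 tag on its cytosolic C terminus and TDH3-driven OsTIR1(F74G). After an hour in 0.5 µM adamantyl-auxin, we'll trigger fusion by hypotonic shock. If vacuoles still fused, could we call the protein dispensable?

Most people would first ask whether the degradation machinery can reach a membrane protein, but your tag faces the cytosol, so it can.

Our concern is that one ingredient is set near its maximum with nothing milder for comparison. Benefits often climb, crest and then decline as an input rises. On hydrogel implants, for example, a very short polymer coating prevents scarring, whereas a thick one can be worse than none, probably because it is rough.

Here the lavish ingredient is receptor, since TDH3 is a very strong promoter. If it depletes your protein poorly, the remainder might support fusion and make a necessary protein look dispensable. So continued fusion alone would not settle the question.

TDH3 offers no advantage over the moderate ADH1 promoter. It can leave more of some membrane proteins behind, while also lowering their levels before treatment. The evidence covers few targets, so the penalty for yours is unknown.

Please integrate the receptor under ADH1, and bring untagged and receptor-free strains for background and starting level. We'll image at 0, 30 and 60 minutes. At this abundance, look for about 90% loss by 30 minutes and over 95% by 60. If it levels off above 10% remaining, compare the weak RNR1 promoter before adding any receptor.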